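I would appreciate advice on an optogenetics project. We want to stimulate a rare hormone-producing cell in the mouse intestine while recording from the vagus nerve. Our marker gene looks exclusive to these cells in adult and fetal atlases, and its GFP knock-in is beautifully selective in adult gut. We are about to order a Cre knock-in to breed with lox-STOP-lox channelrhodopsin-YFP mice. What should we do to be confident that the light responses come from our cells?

A cell carries an activated channelrhodopsin allele if Cre acted anywhere in its ancestry. Your atlases start too late to cover that ancestry, and any GFP made in the early embryo disappeared long before you looked. BCMA is the cautionary case. Its gene, Tnfrsf17, gives a direct reporter limited to antibody-secreting cells, but is transiently active in 4- to 8-cell embryos, and the constitutive Cre marks the whole animal. In your preparation, the equivalent would make the nerve fibers themselves sensitive to light.

Before ordering, plot your marker in oocytes, zygotes, every cleavage stage, morulae and blastocysts, and carry on through implantation and the following days. Give each stage its own point, since a clean pre-implantation profile leaves a later burst possible.

If you find early expression, I would choose CreERT2, induce in adults and keep uninduced controls. Nobody has established how much transcript is enough to cause recombination, so test whichever line you build. In the first litter, look for YFP in vagal ganglia, gut muscle and distant organs, using Cre-negative siblings for comparison, before you expand or record.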